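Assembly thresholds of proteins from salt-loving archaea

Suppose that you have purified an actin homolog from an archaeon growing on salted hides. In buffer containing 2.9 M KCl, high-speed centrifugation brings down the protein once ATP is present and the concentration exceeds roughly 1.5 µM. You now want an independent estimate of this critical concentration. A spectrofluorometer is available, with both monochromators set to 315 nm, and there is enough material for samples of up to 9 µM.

Most workers would begin by adding ATP and waiting for the rapid rise in scattering familiar from conventional actin. With a haloarchaeal protein, that rise may fail to appear even after hours. Material that sediments does not necessarily scatter enough light to detect.

A crowding agent can reveal the assembly, probably by collecting filaments into bundles. Prepare the 9 µM sample with 3 mM MgATP, both alone and with 17.6% PEG 8000. Matched ADP and protein-free mixtures should remain near background and free of crystals. Retain PEG only if it is needed, and adjust the amount as necessary, since experience is limited to one homolog.

Next, incubate concentrations from about 0.3 to 9 µM, several of them below 1.5 µM, for three hours at 37 °C. Record the endpoints and verify later that they are stable. After subtracting blanks of equal PEG content, fit I = b + m·max(0, C − Cc), where C is total protein and the breakpoint Cc is the apparent critical concentration.

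Always present this beside the PEG-free centrifugation value, because crowding may alter the threshold. Bundles in PEG can also be unusually stable, so they are no guide to filament turnover in cells.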